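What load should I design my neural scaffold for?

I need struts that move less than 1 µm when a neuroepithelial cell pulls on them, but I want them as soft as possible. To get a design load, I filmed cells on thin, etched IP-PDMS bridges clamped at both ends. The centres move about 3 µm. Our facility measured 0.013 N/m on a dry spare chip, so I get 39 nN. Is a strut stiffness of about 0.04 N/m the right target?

Your movies show cells working against submerged bridges, whereas the facility's number describes a probe working against a dry one. Those can be very different springs: slender IP-PDMS can lose around five sixths of its stiffness just by going into liquid. Your load may be nearer 6.5 nN, making the target roughly 0.007 N/m in medium. That is only a placeholder, as the ratio hasn't been established across designs.

Here is how I would settle it.

1. Ask for bridges printed at the chip's edge, and have the chip stood at 90°. The probe must push across the narrow dimension, the way your cells pull.
2. Use a tipless cantilever of known stiffness k_c, within a factor of three of 0.002 N/m.
3. With everything immersed, press slowly on bare substrate and then on a bridge's centre. Work out S = substrate slope/bridge slope, then k = k_c/[(S − 1)cos²θ], where θ is the lever's tilt. This step matters most.
4. Recheck in warm medium for as long as your assay lasts, although heat and a couple of days' soaking should barely matter. Push the full 3 µm, and use the actual curve if it isn't straight.
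5. Multiply k by the central deflection in live, unfixed samples. Off-centre contacts need a higher local stiffness. Make sure each bridge has a single cell and springs back when it leaves.
6. Divide the load by your 1 µm allowance, adding a margin for stronger cells. Verify the finished struts in liquid too.

Don't be alarmed if the wet result is three to eight times what a model without prestress gives. The bridges may be taut from shrinkage, though that is unproven. Swapping in the model would leave your struts too floppy, while adding its large-deflection multiplier to your measurement could make them needlessly stiff.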